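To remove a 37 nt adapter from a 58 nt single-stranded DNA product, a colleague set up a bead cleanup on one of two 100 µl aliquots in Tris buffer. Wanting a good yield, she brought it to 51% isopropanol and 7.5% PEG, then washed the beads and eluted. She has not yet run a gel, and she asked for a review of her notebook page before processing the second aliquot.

Her eluate probably contains most of the adapter along with the product. At 51% isopropanol, about four-fifths of a 37-mer is recovered, so choosing the concentration for yield alone gives up the separation.

The two strands begin binding at quite different concentrations. The product reaches half recovery near 39%, whereas the adapter needs about 48%. Working at 41% should retain roughly four-fifths of the product while leaving about nine-tenths of the adapter behind.

For the second aliquot, the total volume should be 100/(0.625 − 0.41), or 465 µl. She should add 37.5% of that as bead suspension (174 µl, containing 20% PEG and 2.5 M NaCl) and 41% as pure isopropanol (191 µl). After binding, she should remove the supernatant thoroughly, wash and elute. She can expect around sevenfold enrichment, with some adapter remaining.

Accurate volumes matter, because slipping to 38% could halve her yield. Other beads and mixed samples can also behave differently. Before using the aliquot, she should measure recovery of each oligo alone at 38%, 41% and 44% by fluorometry, then confirm separation of a mixture by electrophoresis.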